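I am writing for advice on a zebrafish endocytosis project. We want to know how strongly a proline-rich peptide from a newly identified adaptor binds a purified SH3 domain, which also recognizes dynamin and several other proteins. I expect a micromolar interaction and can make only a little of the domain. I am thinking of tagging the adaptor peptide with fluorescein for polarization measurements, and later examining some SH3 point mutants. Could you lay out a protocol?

The most important decision is which peptide gets the fluorescein, and it does not have to be the adaptor. A weak tracer is mostly unbound until you add a lot of protein, which you cannot spare. People also learn in practice that tagging a soluble peptide can leave it insoluble. An unlabeled adaptor peptide can still reveal its affinity by driving another tracer off the domain.

1. If you do obtain the tagged adaptor, dilute it in assay buffer and read fluorescence before and after centrifugation. Titrate the supernatant with domain known to bind the plain peptide, then compete with that peptide, including tracer-only and nonbinding controls. Keep it if it stays dissolved and gives a saturable, displaceable signal. This check judges only the tracer's usability.
2. If it is unusable, label a peptide from another partner, perhaps dynamin. It must occupy the same site and stay soluble with the dye, and it should preferably bind more tightly. Common key residues and SH3 mutations that disrupt both interactions are good guides. This route has not been tested against redesigning the dye or linker.
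3. Add 0 to 4 µM domain, with its site exposed, to 0.1 µM of the new tracer and fit the Kd.
4. Mix 0.1 µM tracer with enough domain for half-maximal binding. Use 0.4 µM if the Kd is near 0.4 µM, and adjust otherwise. Add 0 to 40 µM unlabeled adaptor peptide.
5. Accept the tracer only if the adaptor produces a sigmoidal fall and a nonbinding peptide does not. The method was established with Mif2 and Ame1 from yeast, so this step is essential for your proteins.
6. Fit a competition model using the measured Kd, and quote an approximate, indirect affinity. Keep the adaptor peptide as your positive control.

Your point mutations could weaken the substitute tracer too. Use competition for the wild-type affinity, and compare the mutants with wild type by measuring adaptor binding directly, with pull-downs or calorimetry.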